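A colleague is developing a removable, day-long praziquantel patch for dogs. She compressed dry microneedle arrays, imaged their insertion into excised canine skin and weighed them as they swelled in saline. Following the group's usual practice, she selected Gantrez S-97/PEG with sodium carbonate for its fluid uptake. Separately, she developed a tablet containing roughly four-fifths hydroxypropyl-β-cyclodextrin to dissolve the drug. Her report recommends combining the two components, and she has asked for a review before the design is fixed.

The design should stay open until the two components have been worn together. As the tablet dissolves, it exposes the needles to concentrated cyclodextrin, a condition missing from all her tests. This Gantrez gel can break under such tablets and leave tips embedded within a day. Good dry strength does not rule that out, and high fluid uptake does not guarantee better delivery.

The most useful change is to bring in a hydrogel better suited to the reservoir. She should mix 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, cast and dry the arrays, and heat them for three hours at 130 °C. The cyclodextrin should stay, since delivery of a poorly soluble drug may collapse without it.

Both gels then need replicate applications to excised canine skin for the entire wear period, with their needles counted beforehand. Half should carry the intended tablet. The rest should carry a matched tablet in which glucose replaces cyclodextrin, providing a similar sugar that cannot form inclusion complexes.

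On removal, she should leave each site unwiped and view it beside its array under a microscope. A plug in a puncture is easily mistaken for precipitated drug, so she should look for a shortened needle at the corresponding position. Tip loss for each application is 100 × needles missing tips / needles originally present.

Damage found only under cyclodextrin argues for abandoning that gel. Damage under glucose as well points toward the cure, swelling or peeling technique. Intact removal decides which candidates remain, and permeation then decides among them.

Little is known about how many tips detach or how early, and the chemical explanation is unproven. Canine skin and her drug loading may behave differently. Any revision to cyclodextrin type or amount, carbonate content or wear time needs its own check.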